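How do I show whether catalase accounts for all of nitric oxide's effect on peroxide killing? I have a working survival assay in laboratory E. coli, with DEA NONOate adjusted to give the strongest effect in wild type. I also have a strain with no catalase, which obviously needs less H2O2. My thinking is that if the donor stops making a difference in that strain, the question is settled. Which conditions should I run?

Lower the donor as well as the peroxide. Otherwise the effect may vanish even though a second pathway is there.

NO blocks respiration completely at around 0.03 mM donor, encouraging the iron reduction that feeds Fenton chemistry. Nearly complete catalase inhibition takes about twenty times as much, so wild type favors high doses. Those doses also protect against H2O2. Remove catalase, and the additional NO has lost its benefit while keeping its protective effect.

1. Begin at 0.06 mM donor plus 0.5 mM H2O2, a peroxide level that by itself roughly arrests the mutant's growth. This is the most useful condition, however unimpressive that donor dose looked in wild type.

2. Expand to sixteen conditions, using donor at 0, 0.06, 0.15 and 0.6 mM and H2O2 at 0, 0.25, 0.5 and 0.75 mM. With 0.5 mM peroxide, the two low donor doses should sensitize and the highest should do little. Where peroxide is strongly lethal, high donor may improve survival.

3. Calibrate for your setup. These amounts assume exponential cultures, LB buffered to pH 8, 37 °C and 45 minutes. Since NO delivery varies with pH and gas escape, ideally span one to five times the minimum dose that stops oxygen consumption.

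4. Score each pair as I = log10[S(both) / (S(donor) × S(H2O2))], with S the fraction surviving. Negative is sensitization and positive is protection. Graph I against donor dose and allow the curve to reverse. An isolated zero may be two effects cancelling.

5. Confirm the route in the catalase-free background. Removing fre should almost eliminate low-dose sensitization. Removing ndh and nuo together should cause peroxide hypersensitivity and make both low and high donor protective.

You can claim that no other target is detectable only if no combination sensitizes. This guidance rests on K-12 in one medium, at peroxide far above physiological levels, and how NO protects remains unsettled.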